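# Taking anti-capsular antibodies from human serum into mice

A wild-type human IgG1 against a bacterial capsule can look nearly inactive in dilute human serum yet drive phagocytosis in mouse serum and protect mice. The usual human-serum screen can therefore overstate a complement-enhancing Fc mutant's advantage in mice. The mutant can still protect better at equal doses, but roughly three times as much parent can protect about as well.

Uptake in mouse serum requires heat-labile activity, by standard inference complement. Greater activity in that serum may explain the protection, but so could the animal's undiluted complement, Fc receptors, and liver and spleen clearance. Either way, an assay in one species' diluted serum cannot establish that an antibody is inactive in another species.

This pattern holds for the pneumococcal antibody Dob1 and its hexamer-enhancing E345K mutant, with protection in female BALB/c mice dosed before infection. It shouldn't be assumed for other antibodies, and protection can be less reliable in males. With a similar antibody, treat the parent as potentially active and run the finalists in recipient serum, since one plate costs far less than an underpowered mouse experiment.

## Procedure

1. Screen in human serum. A workable recipe is to opsonize fluorescent bacteria with twofold antibody dilutions in 2.5% IgG/IgM-depleted serum for 20 minutes at 37°C. Add one human neutrophil per ten bacteria, shake for 30 minutes at 37°C, and read by flow cytometry. Confirm in 5% normal serum.
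2. Titrate parent and mutant against the challenge strain in human and recipient-mouse serum, at 2.5% and one higher concentration, using the same human neutrophils. Include no-antibody, irrelevant-IgG and heat-inactivated controls, and compare raw fluorescence. If mouse serum or extra serum narrows the gap, plan for a smaller mutant advantage. If nothing works in mouse serum, verify its complement activity.
3. Whatever the plate shows, test the parent in mice at the mutant's dose and three times that dose. For intranasal pneumococcal challenge, a workable start is 100 µg of mutant, or 100 or 300 µg of parent, given intraperitoneally 3 hours beforehand, alongside a buffer control. Follow 24-hour bacteremia and 7-day survival. The higher dose costs another group and gives only a rough potency ratio, but can reveal protection that equal dosing understates.

Human serum is right for studying human complement activity, and it can rank parent and mutant correctly for mice. Mouse serum isn't established as a better predictor of protection, so don't drop candidates on that result alone. Select in human serum, check finalists in mouse serum, and design the animal study for a parent that may protect.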